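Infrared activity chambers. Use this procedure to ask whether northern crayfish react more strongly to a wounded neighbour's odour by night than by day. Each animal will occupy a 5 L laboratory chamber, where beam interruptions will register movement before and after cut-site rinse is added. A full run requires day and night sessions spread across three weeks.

1. Plan around one batch of rinse. The custom of killing donors daily assumes that freezing destroys the cue, but this species' rinse still lowers activity after about a month frozen.
2. Flush the cuts of at least three euthanized donors, covering both sexes, with 100 mL of water each. Filter and mix, so day and night sessions share donors.
3. Store session-sized tubes at −20°C immediately, so each is thawed only once.
4. Make 1 mL of thawed stock up to 100 mL, which conserves stock while leaving it active. Add 10 mL per chamber within 3.5 hours.
5. Validate before the first run, since what works in one laboratory doesn't always work in another. Compare three-week-old rinse with water and equally diluted fresh rinse. Score activity against individual baselines, adding food odour before both periods because a resting animal cannot slow down.
6. Use a stronger dilution or fresh rinse if the thawed response is smaller. Adopt frozen tubes if they suppress activity as much as fresh rinse and more than water.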